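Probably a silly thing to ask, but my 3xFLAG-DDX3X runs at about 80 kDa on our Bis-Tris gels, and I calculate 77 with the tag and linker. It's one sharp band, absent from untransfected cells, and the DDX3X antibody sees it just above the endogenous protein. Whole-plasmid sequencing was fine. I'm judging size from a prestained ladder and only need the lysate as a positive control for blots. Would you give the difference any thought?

No, I'd go ahead and use it. An apparent 80 kDa against a calculated 77 is a difference of about 4%, well within the accuracy of SDS-PAGE. Prestained ladders are only approximate, and the highly charged 3xFLAG tag often makes proteins run a little slowly.

Your other evidence identifies the protein far better than its apparent size does. The sequence is right, the band appears only after transfection, and the DDX3X antibody sees it just above the endogenous protein, exactly where the tagged version belongs.

Freeze the lysate in small aliquots in sample buffer, and load only enough to give a clear band, since an overexpressed control can swamp neighbouring lanes. Write "runs at about 80 kDa" on the box so the next person knows what to expect.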